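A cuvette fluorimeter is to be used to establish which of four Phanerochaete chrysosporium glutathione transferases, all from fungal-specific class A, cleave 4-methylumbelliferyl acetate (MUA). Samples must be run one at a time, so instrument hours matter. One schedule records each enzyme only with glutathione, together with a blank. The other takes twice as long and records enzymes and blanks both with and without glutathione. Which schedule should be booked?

The choice follows from what contributes to a trace. While little substrate has been consumed, its slope at glutathione concentration g is

S(g) = k[b(g) + v(g)],

where k converts product concentration to fluorescence, b is the non-enzymatic cleavage rate and v is the enzyme's rate. An enzyme-free cuvette gives B(g) = k b(g), and therefore

v(g) = [S(g) − B(g)]/k.

Glutathione itself cleaves MUA, so b rises with g. The background cancels only if sample and blank contain the same amount.

The shorter schedule would suffice if every active enzyme had a detectable v with glutathione. That is false for this class. Its members slowly cleave MUA at g = 0, and 5 mM glutathione accelerates some while leaving others undetectable. Overlap between the MUA and glutathione sites is the probable reason, although a small v lost in a larger b would look similar. In either case, a null result at 5 mM cannot establish that v(0) is zero, and using a cuvette does not alter this chemistry.

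The size of v(0) sets the recording time. At a few to about twenty turnovers per hour, 2 µM enzyme releases from several to about 40 µM product in an hour, so a brief trace may show little.

The procedure follows directly.

1. Mix 2 µM enzyme with 200 µM MUA in 30 mM Tris-HCl, pH 8.0, once without glutathione and once with 5 mM.
2. Record each minute for an hour, exciting at 355 nm and collecting at 460 nm.
3. Record both enzyme-free mixtures with identical settings.
4. Calculate S − B for each condition from initial slopes, diluting any enzyme that exhausts the MUA early.

Book the longer schedule, and count an enzyme as active whenever either difference clearly exceeds the variation in its blank.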